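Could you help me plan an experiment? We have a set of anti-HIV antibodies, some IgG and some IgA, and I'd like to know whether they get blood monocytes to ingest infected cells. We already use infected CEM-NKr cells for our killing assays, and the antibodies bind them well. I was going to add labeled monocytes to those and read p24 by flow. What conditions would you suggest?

Make primary CD4+ T cells your targets. CEM-NKr cells can be killed on contact yet resist engulfment, probably because they are bigger than monocytes. You could get a flat titration from perfectly good antibodies.

Isolate the T cells by negative selection, give them 48 hours with phytohemagglutinin, and use them three to four days after infection. You need only 10–40% of viable cells to be p24-positive.

Treat 30,000 per well with antibody at 0.05–1 µg/mL for 30 minutes at 37°C, including irrelevant IgG, irrelevant IgA and antibody-free controls. Add 90,000 dye-labeled monocytes, confirming CD89 expression for the IgAs. After three hours, wash, stain surface CD3, fix, permeabilize and stain p24.

Draw your gate on the antibody-free wells, then subtract the matched isotype's percentage of p24-positive monocytes from each test value. Even a good antibody may label only a tenth to a fifth of them. Surface CD3 warns of attached targets.

Labs disagree about the line, and the size explanation is unproven, so include both targets in your pilot titration and time course.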